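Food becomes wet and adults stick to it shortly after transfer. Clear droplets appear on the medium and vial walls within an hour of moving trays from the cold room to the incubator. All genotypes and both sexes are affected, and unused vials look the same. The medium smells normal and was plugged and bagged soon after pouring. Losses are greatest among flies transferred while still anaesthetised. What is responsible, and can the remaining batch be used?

This is condensation, and the batch should be fine once dried. Cold vials collect moisture from warm, humid incubator air, and plugging and bagging soon after pouring probably trapped steam as well. Anaesthetised flies suffer most because they land on the wet surface and their wings stick before they can stand.

Take out the vials you need and let them reach room temperature, usually in one to two hours. Then leave them unbagged but plugged until the walls are clear and the food has no surface film, overnight if necessary. For very wet vials, blot with clean tissue or dry them unplugged in a clean hood or under fly-proof gauze. Discard any with mould, slime or an off smell, or with food that has cracked or pulled away from the wall.

Lay vials on their sides when adding anaesthetised flies, place the flies on the dry wall, and stand the vials up once they are walking. A strip of filter paper pushed into the food provides a dry perch if you cannot wait.

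For the next batch, let the food cool completely under gauze for several hours before plugging and bagging. If warmed, dried vials still become wet, check the incubator humidity, aiming for about 60 percent, and then the agar and water quantities if the food is also soft.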